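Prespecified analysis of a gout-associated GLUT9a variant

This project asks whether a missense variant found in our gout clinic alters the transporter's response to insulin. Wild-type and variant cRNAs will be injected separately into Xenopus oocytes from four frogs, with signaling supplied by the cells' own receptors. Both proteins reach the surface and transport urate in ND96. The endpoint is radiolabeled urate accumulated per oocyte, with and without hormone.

The primary comparison will use potassium-free ND96, made by substituting equimolar NaCl for KCl. The standard recipe's 2 mM K⁺ can suppress even the wild-type response, making a defective variant indistinguishable from normal.

Following expression in standard ND96, oocytes will be washed into the modified solution and remain there for pretreatment (30 minutes with 0, 50, 250 or 1,000 nM insulin) and uptake (60 minutes at 25°C, subject to a linearity check). Standard ND96 will form a secondary arm. Both arms will contain untreated and water-injected controls.

For each frog, construct and buffer, background-subtracted means will yield the fold response, insulin/vehicle, and the increment, insulin − vehicle. Omitting potassium may alter the constructs' baselines differently, so a lower ratio with a preserved increment will not by itself count as impaired regulation.

A null result will require demonstrated Akt phosphorylation. PI3K dependence will be assessed using 50 μM LY294002 with and without insulin. Any difference will be reported as specific to its buffer, without assuming the same size or order in patients.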